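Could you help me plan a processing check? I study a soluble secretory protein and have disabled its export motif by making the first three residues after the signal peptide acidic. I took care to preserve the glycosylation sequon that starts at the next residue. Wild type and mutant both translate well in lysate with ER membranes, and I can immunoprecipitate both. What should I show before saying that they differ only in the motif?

Above all, show whether the mutant still receives its glycan. Preserving the sequon does not guarantee that. Acidic residues in that short gap can leave a protein correctly cleaved yet unglycosylated, so that it runs 2–3 kDa below wild type. Nor should you expect removal of the motif to open up the site, because wild type can be glycosylated while able to engage its receptor co-translationally. Some acidic mutants keep their glycan, and labs have had mixed results, so test yours as follows.

1. Make an asparagine-to-glutamine substitution at the acceptor site. Prepare it alone, combined with your acidic mutation, and combined with a mutation that blocks cleavage.

2. Translate these beside your two constructs, and treat half of each reaction with proteinase K. Interpret the bands that survive. Precursor that never entered the membranes can contaminate immunoprecipitates, and its signal peptide, at about 0.11 kDa per residue, can mimic a glycan.

3. Load the samples side by side and run them far. For a protein of around 45 kDa, run off the 17 or 26 kDa marker.

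4. Compare the acidic mutant with its glutamine partner first, since they share the same charges. A slower mutant is glycosylated. If both match the glutamine-only standard, beneath wild type, the mutant is cleaved and has no glycan. If the partner misses that standard, consult the uncleaved lane to tell a retained signal peptide from altered mobility due to charge.

5. Confirm with Endo H. An unglycosylated mutant will not move, and wild type should come down to roughly meet it. Any downward shift of the mutant means it carried a glycan.

If the glycan is gone, verify that the glutamine-only protein binds the receptor and is secreted. Then test both motifs in that background, because removing a nearby glycosylation site can itself strengthen receptor crosslinking.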